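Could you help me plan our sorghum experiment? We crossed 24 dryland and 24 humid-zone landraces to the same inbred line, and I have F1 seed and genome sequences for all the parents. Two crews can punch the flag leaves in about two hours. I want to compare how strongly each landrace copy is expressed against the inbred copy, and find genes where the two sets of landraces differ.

Your most important decision is the route the crews walk. The inbred allele looks like a perfect internal control, but two alleles can react differently to sun, heat and the circadian clock. Two hours is enough for more genes to change ratio with cutting order than differ by origin. Finishing one group first could create hundreds of false differences.

1. Sow dryland and humid-zone hybrids as neighbouring pairs in randomised blocks. Each crew should cut both members before moving on, noting order, time, crew and position. Hurrying, matching stages and shuffling libraries cannot substitute for this.
2. Call SNPs from parental DNA and phase them against the inbred. Swap the alleles in each read, remap it, and discard it if it moves.
3. Within each sample, keep SNPs with both alleles, at least ten reads and an absolute log2 ratio below two. You will lose some real extreme imbalance. Count each assignable read once per gene.
4. Plot origin against cutting order. Should the groups fail to overlap, call the result confounded and collect again, even if neither group shows a trend.
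5. Given overlap, fit each gene with precision weights: log2(landrace/inbred) = origin + block + crew + a cubic of order within crew. Add design covariates such as source latitude, and simplify the curve if you lose many samples.
6. Report the numbers of order-responsive and origin-responsive genes together, with origin effects before and after adjustment. I cannot predict the drift in your field, and order also tracks position, so it will not identify a cause.
7. Confirm that each sample's log ratios are roughly symmetric around zero, that variation exceeds counting noise, and that siblings agree best where they share haplotypes. This validates only the counting.

The remaining differences support cis-regulatory divergence in flag leaves under those conditions. Drought adaptation would need further evidence.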